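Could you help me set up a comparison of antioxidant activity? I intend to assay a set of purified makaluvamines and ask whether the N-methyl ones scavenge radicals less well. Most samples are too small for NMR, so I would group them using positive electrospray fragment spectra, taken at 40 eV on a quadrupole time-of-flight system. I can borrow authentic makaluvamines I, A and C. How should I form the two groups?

Admit a sample to either group only when its precursor formula and full fragment spectrum match a reference. Your activity comparison can be no better than those labels.

Sorting by a 15.0235 Da loss is tempting, since N-methyl makaluvamines do expel •CH₃. However, methyl-free makaluvamine I expels it too, along with CH₄, in exactly your kind of measurement. Its activity would be credited to the methylated group, which could hide a difference or create a false one.

Calibrate and record all three borrowed compounds with your sample method. Expect protonated I at m/z 188.0818, and the N-methyl compounds A and C at 202.0975. Inspect I for fragments at 173.058 and 172.051, since either one confirms that these losses cannot sort your samples. Then compare each sample with the references, using retention time as well to help tell A from C.

Spend any NMR time on unmatched samples that are large enough. Fix the groups before looking at the assay readings, and omit from the comparison every sample whose only sign of methylation is methyl loss.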